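A hasty reader of stained Toxoplasma cysts might decide that a membrane-associated protein moves inward with age, since older cysts often lack it at their rim. In fact, mild detergent in the staining buffers strips it away, and a brief detergent pulse preserves it. A preparation can create the very absence that it seems to reveal.

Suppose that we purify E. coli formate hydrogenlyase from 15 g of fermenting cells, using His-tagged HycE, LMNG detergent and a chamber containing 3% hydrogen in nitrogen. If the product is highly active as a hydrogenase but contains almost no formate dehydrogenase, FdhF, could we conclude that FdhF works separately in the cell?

This inference also rests on something missing after handling, which removes weakly held components first. FdhF corresponds to the rim protein, and the chamber is the suspect treatment. Hydrogen is a substrate, and may loosen FdhF by reducing its neighbour HycF. We would be dismissing a real partner.

Purification under hydrogen preserves hydrogenase activity but loses nearly all FdhF. To examine the association, grow the cells fermentatively and work in air from lysis onward, accepting damage to the [NiFe] site. Look for an 80 kDa band co-eluting with the Hyc subunits on gel filtration, and confirm it by mass spectrometry. Expect only some complexes to carry it.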